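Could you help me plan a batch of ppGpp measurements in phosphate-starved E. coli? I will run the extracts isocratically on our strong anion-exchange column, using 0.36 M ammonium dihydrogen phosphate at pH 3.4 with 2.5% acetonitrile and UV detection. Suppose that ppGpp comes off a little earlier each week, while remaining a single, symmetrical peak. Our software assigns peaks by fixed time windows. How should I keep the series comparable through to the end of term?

A report generated from fixed windows could miss ppGpp or give its name to a neighbor, because retention on this column shortens with age.

A different problem affects ion-pair separations of E. coli extracts. On certain core-shell C18 packing, ppGpp splits after 30–50 runs, and washing with EDTA restores its shape. You are using anion exchange and your peak stays whole, so ordinary ageing is the right reading.

Begin by running a lysate with and without added ppGpp standard. The peak that grows is yours, and its position sets the window. Repeat this every 10–20 runs, including pppGpp standard if you are measuring its induction.

If ppGpp starts crowding earlier peaks, lower the ammonium phosphate concentration in small steps, holding the pH at 3.4. With less phosphate competing for the charged sites, nucleotides stay on the column longer. After each adjustment, equilibrate, spike again and rerun your calibration standards.

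Keep this column for the term, adjust the buffer as needed, and let the spiked lysates determine your windows.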